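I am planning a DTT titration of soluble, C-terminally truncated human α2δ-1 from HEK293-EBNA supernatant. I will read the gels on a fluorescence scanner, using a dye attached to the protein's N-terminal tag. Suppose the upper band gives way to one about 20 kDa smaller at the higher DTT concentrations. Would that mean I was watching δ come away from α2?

I couldn't conclude that. This protein makes such a jump on reduction while staying mostly uncleaved, and the cause is unknown. My dye follows the large chain either way, however finely I titrate.

I need to track the other end. I'll blot equally heated reduced and unreduced samples for δ, keeping 10–25 kDa products on the gel, and compare their intact masses by MALDI-TOF. I expect δ to remain in the faster band, with the mass unchanged. I'll write "δ release" only if the main species loses δ and its corresponding mass.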